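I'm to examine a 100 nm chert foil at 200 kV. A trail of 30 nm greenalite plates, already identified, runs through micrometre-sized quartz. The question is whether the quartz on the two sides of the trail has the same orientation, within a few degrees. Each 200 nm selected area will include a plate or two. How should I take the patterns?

I'll have overlapping lattices, and in any such overlap the larger crystal dominates while rescattering adds false spots. If I were identifying the plates, that would matter. I'd let the beam amorphize the quartz, which goes first, and then seek greenalite's 7.2 Å spacing and roughly 23 Å superlattice.

But the dominant crystal is the one I'm asked about. Double diffraction may well add faint spots, yet it cannot move the strong quartz reflections that give the orientation.

Ordinary low-dose diffraction will do. I'll tilt one side to a quartz zone axis, record it, cross the trail without changing tilt, and record again. Then I'll index and compare the two quartz patterns.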